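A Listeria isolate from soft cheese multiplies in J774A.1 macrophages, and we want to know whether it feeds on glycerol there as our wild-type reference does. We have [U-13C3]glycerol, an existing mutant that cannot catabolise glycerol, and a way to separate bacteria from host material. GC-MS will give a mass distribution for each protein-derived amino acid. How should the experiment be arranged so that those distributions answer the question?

Begin with the route of a labelled carbon. It enters the macrophage, reaches a bacterium, is metabolised and ends up in protein. A break anywhere gives the same blank spectrum, so a negative describes the bacterium only if delivery worked.

Delivery depends on the medium. As little as 2.5 mM glucose can eliminate host and bacterial labelling in healthy cultures, possibly by inhibiting glycerol uptake. The evidence is narrow, and the mechanism and threshold are unknown, but a glucose-containing parallel lets you check the effect. Since these macrophages also suffer without glucose, the way to protect them is to keep its absence short. The steps follow from this.

1. Grow the macrophages in ordinary medium with glucose.
2. When infecting with each strain, wash and switch to glucose-free RPMI containing 20 mM [U-13C3]glycerol and 2 mM glutamine. Exclude glucose from later changes. Dialysed serum is a reasonable but untested precaution.
3. Harvest about six hours later, comparing viability and bacterial counts with a glucose-fed infection.
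4. Hydrolyse host and bacterial protein separately, measure them by GC-MS, and correct for natural abundance.
5. Let fᵢ be the fraction of molecules with i labelled carbons out of n. The average molecule carries Σ(i × fᵢ) labels, so percentage 13C excess is 100 × Σ(i × fᵢ)/n.

Importing host amino acids should give roughly host-like enrichment, typically a percent or two. Severalfold higher bacterial enrichment therefore suggests direct use, and it should drop more than tenfold in the mutant. Triply labelled aspartate is especially telling because Listeria makes its own aspartate, whereas alanine can be imported.

An unlabelled isolate suggests a strain difference only when the host and reference are labelled. Finally, withdrawal may increase reliance on glycerol, and unlabelled host glycerol goes unseen, so these values cannot quantify its contribution in glucose-fed cells.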